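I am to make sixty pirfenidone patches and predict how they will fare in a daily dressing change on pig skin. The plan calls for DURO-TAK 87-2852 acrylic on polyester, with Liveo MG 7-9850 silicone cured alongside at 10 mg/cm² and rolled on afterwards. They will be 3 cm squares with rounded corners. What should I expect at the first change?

Nothing in this process stresses the join between the layers until the patch is used. Surviving manufacture tells me little about whether a coating will survive a stronger challenge. I remember that enzymes held on mineral particles by a peptide stay through routine washes, yet come off in a releasing solution if too lightly crosslinked.

For me, rolling and cutting are the routine washes, and the dressing change is the real challenge. Cured silicone probably lets go of acrylic much as it lets go of skin. I expect tidy squares, some of which may leave their adhesive behind, and I could wrongly blame the choice of silicone.

I will propose curing it directly on the matrix instead. That means drying the acrylic below 1% solvent, knife-coating the 1:1 liquid, and heating at 100 °C for 10 minutes. The planned 10 mg/cm² is marginal for that process, so I will use 15–20, confirmed by weighing coated and uncoated punches. Before cutting all sixty, I will peel a few, and recheck drying, thickness and cure if any smear.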